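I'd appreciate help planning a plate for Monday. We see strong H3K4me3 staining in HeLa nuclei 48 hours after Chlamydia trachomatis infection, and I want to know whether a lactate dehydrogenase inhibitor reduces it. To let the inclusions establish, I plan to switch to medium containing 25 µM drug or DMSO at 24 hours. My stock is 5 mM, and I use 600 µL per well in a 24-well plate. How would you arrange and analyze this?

Your timing is fine, but the switch could weaken the staining you hope to reduce. Fresh medium at 24 hours partly lowers late hypermethylation without any drug. Restored demethylase cofactors may be responsible, though the mechanism is unsettled. Drug versus DMSO would still be a legitimate comparison, but you would be working with a smaller effect and have no way to see that.

1. Reserve untouched wells first, since only they expose the loss. Give the four rows to untouched, fresh medium only, DMSO, and drug. Infect three columns and mock-infect the other three.

2. Treat without exchanging the medium. Multiply well volume by final concentration and divide by stock minus final concentration. For you, 600 × 25 / (5,000 − 25) gives about 3.0 µL.

3. Transfer around 100 µL from each drug or vehicle well to its own tube, mix in stock or DMSO, return it, and rock gently. Feed the fresh-medium row at the same time.

4. Should the drug require a full exchange, give the DMSO row one too and leave the untouched row alone. Use the same volume, cell density, and feeding schedule in every run.

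5. At 48 hours, quantify nuclei individually after masking the DAPI-positive inclusions. The response varies between cells, so give intensities together with the percentage of nuclei over twice that row's mock mean.

6. Verify hypermethylation in the untouched infection. Compare it with the fed row to size the refeeding loss, then with DMSO to confirm that dosing spared the phenotype. Direct evidence that this dosing outperforms replacement is lacking, so look at those controls before comparing drug with DMSO.

7. Measure inclusion fluorescence or infectious progeny. If bacterial load falls along with H3K4me3, the inhibitor may be acting on the mark indirectly.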